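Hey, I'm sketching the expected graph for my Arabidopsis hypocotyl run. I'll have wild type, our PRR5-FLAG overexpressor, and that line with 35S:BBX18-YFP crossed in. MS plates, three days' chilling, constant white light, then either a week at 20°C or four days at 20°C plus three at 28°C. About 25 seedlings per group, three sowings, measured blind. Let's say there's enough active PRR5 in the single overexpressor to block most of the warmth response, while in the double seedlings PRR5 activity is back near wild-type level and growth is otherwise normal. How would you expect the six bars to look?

Warmth lengthens hypocotyls largely through PIF4, which PRR5 restrains. Constant light keeps seedlings short at 20°C, so differences in PRR5 activity should show mainly after transfer to 28°C.

Besides BBX18 itself, the double line differs from the single in carrying another overexpression construct, which could silence PRR5-FLAG. PRR5 abundance therefore need not cancel between them, and a large drop could mimic inhibition by BBX18. However, activity is stipulated to be near wild type, and either less protein or inhibited protein would give the same bars. Silencing bears only on a later claim about mechanism, for which an anti-FLAG blot would be needed.

BBX18 might also lengthen seedlings independently of temperature, shifting the baseline, but otherwise normal growth leaves little room for that.

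The graph should therefore show three short bars at 20°C, with PRR5-FLAG perhaps slightly shortest. After the 28°C shift, wild type should be clearly taller, PRR5-FLAG should rise only slightly, and the double should reach about the wild-type height. That gives four short bars and two tall ones, with the warmth response largely restored in the double line.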